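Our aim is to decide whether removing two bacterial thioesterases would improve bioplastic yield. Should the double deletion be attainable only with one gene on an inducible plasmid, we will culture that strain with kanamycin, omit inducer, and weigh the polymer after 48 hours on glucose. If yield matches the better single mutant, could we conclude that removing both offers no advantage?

Review. This inference rests on a strain that retains a tool from its own assembly. Such tools may be unnecessary afterwards, because failed recovery does not demonstrate lethality, and they can remain partly active when nominally off.

Basal thioesterase could keep diverting precursor, while kanamycin and plasmid upkeep could move yield in either direction. You might therefore abandon a useful production strain without ever testing it.

Viability is uncertain, so add a curing attempt, with depletion as the fallback. Passage several cultures 1:1,000 daily in rich medium without kanamycin or inducer, and verify the first sensitive clones by PCR. Sequence them with the parent and plasmid-bearing intermediate. Investigate any unintended mutation by restoring the gene and by disrupting it alone. Then compare growth and yield in the verified null, wild type and single mutants, all free of plasmid, antibiotic and inducer.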